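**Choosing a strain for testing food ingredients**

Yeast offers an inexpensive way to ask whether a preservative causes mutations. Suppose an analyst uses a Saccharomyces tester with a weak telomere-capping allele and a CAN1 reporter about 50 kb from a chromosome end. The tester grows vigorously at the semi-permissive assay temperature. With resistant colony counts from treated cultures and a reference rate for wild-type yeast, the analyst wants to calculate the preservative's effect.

The wild-type reference could make a harmless ingredient look mutagenic, because this tester may already mutate about four times as often. Vigorous growth conceals occasional cells whose chromosome ends become single-stranded, and therefore hypermutable, for more than 70 kb. The effect fades out by roughly 90 kb. These distances are known from only one allele and arm, so measure the tester's own background. Compare median rates from at least twelve treated and twelve untreated cultures, then repeat with the reporter well past 90 kb. An untreated excess confined to the outer site points to the capping defect.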